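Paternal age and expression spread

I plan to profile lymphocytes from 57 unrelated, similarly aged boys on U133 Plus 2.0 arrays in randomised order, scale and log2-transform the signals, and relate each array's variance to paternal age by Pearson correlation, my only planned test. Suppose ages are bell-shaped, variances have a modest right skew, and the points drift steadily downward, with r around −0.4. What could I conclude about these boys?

Let's start with what each point measures. It is the spread of log hybridisation signals across probe sets in one boy's lymphocytes. Scaling becomes an additive shift after the log, so it doesn't alter that spread. If paternal age were unrelated to it, we'd expect a flat cloud, with r usually within about 0.26 of zero. An r of −0.4 in 57 boys gives t of about −3.2 and p of about 0.002, with no multiplicity to correct for.

Could the skew manufacture that? Pearson's correlation can be pulled around by a few extreme points, particularly ones extreme on both axes. We would need something like a couple of very young fathers whose sons have enormous variances, sitting beside an otherwise flat cloud. Instead we have bell-shaped ages, modest skew and a steady downward drift. At this sample size, that skew should barely affect the test, and a rank correlation would very likely agree.

What else could move the signal? RNA quality, background and hybridisation batch all affect spread, but to create this trend they would have to track the fathers' ages substantially. Randomised order makes that unlikely for processing effects, so they should mostly add scatter and weaken the correlation. The boys' similar ages also leave little room for their own development to explain it.

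We can therefore conclude that, among these boys, those with older fathers tend to have lower overall variance of log expression in their lymphocytes. We'd report r of about −0.4, a 95% confidence interval of roughly −0.60 to −0.16, and p of about 0.002, with paternal age accounting for around 16% of the between-boy variation in this measure. That is a sound, moderate association, although it doesn't establish that paternal age causes the change.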